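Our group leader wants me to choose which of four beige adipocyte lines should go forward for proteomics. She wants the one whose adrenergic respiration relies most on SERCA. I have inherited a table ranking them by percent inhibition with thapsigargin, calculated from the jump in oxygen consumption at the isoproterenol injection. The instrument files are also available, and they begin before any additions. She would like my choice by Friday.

My choice depends on what those percentages measure. Each jump starts from a rate that thapsigargin has already had time to change. If the drug lifts resting consumption and leaves the peak alone, the jump shrinks anyway. The top line might simply have the largest resting reaction to the drug, and we would spend the proteomics budget on the wrong trait.

So I will rebuild the ranking from the files. For every line I need the untreated rate B, the post-drug rate D, and the stimulated peak P. I will list D − B separately, since I cannot assume that the lines shift equally. Then I will rank them by 1 − (P − B)drug / (P − B)vehicle, using group means.

A line qualifies only if its total rise from B falls and its cells stay healthy. I would confirm the leader by SERCA2 knockdown before submitting samples. Where peaks are unchanged, FCCP wells can tell me whether the cells have hit a ceiling. If no line qualifies, I will tell her on Friday that these data identify no candidate.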